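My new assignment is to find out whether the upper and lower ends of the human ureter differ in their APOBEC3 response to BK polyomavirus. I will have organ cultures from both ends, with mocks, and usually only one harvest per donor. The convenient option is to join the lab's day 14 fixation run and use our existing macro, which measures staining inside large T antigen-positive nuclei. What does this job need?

It needs its own fixation day. Large T antigen will be widespread on day 14, but APOBEC3 will be close to undetectable, and I would be comparing two blanks. Around day 21 there is far more, concentrated around late-stage cells being extruded.

The macro must change too, since most APOBEC3-positive cells are neighbours with no viral staining. If interferon escapes only from damaged cells and travels a short way, that would make sense of both the delay and the location, but I need to count those cells whatever induces them.

I will co-label APOBEC3 and large T antigen, find foci with inclusions and dissolving nuclei, and check for shedding VP1-positive cells on the next section. Infected cells and adjacent negative cells get separate columns. A piece without late foci could simply be slower, so I won't take it as evidence that one end cannot respond.

The first generous specimen will cover days 14 and 21, with mocks and a positive control. Provided the later extrusion sites outstain both day 14 and mock, I will fix both ends on day 21.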